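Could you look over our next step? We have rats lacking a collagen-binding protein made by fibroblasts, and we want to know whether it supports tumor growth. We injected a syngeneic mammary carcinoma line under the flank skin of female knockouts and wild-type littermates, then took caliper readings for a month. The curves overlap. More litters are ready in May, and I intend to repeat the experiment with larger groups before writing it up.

A growth curve reflects the host tissue immediately around the tumor, so a host effect can be visible at one implantation site and undetectable at another. More flank tumors would only sharpen your answer about the flank.

Use the May litters this way:

1. Randomize females of each genotype to flank or mammary fat pad, matching age, cell preparation and dose.
2. Pilot both sites to choose group sizes and a comparison day before ulceration.
3. Calculate volume as length × width²/2. Model its logarithm against genotype, site, time and their interactions, with rat as a random effect.
4. Test the genotype-by-site interaction, and give a knockout-to-control ratio with a confidence interval for each site.

Keep the flank arm, because neither location reveals everything. A stromal gene can matter detectably only in the fat pad, while strain differences can show only under the skin. That evidence is narrow and comes from mice, so your experiment must establish what happens in rats. For now, write "no detectable effect on flank growth at this dose and time."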